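Simulated digestion is meant to show whether an oily formulation keeps a drug dispersed in gut fluid. With some medium-chain lipids, the aqueous drug concentration plunges minutes after enzyme is added and then partly recovers, possibly because early digestion products briefly overload the fluid. A sample taken after an hour conceals much of the fall.

Immunologists meet a similar difficulty when ranking T cell receptors by the activation marker CD69. A sensitive receptor leads at four hours, but the marker approaches a ceiling, and overnight a weaker receptor can draw level. In both assays the system keeps changing after the difference appears, until little remains to be measured.

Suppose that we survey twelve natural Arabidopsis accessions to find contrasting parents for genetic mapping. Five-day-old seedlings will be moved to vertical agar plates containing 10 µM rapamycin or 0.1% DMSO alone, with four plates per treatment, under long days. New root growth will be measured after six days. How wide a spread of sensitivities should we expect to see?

Here too, a response is started and then left unobserved, so any recovery will be folded into the result. Transfer corresponds to adding enzyme or stimulating the receptor, and day six to the late sample. One difference is that a root retains its early shortfall, which later growth dilutes.

Analogy cannot tell us whether roots recover, but limited evidence from wild type shows that inhibition by 10 µM rapamycin can disappear within one or two days, possibly through precipitation. Accessions inhibited by 15% and 45% for two days would then appear inhibited by about 5% and 15%. Expect a compressed spread, in which useful parents could be overlooked.

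To see the full range, mark each tip at transfer and every 24 hours. For each accession, divide each day's mean treated growth by its own solvent control's growth that day. Plot these ratios, and if they return towards one, rank all accessions over the same early window, probably the first two days.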